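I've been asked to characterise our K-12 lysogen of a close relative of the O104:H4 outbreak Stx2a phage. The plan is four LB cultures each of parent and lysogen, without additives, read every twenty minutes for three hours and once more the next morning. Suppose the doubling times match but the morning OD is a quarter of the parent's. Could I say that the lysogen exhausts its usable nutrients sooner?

My schedule leaves a long gap just when the cells change physiological state. A resident element that is quiet during rapid growth can turn lethal as conditions shift, and a population that rose and collapsed then looks like one that stopped early. Here the prophage could be killing cells overnight while I blame their diet.

In fact, lysogens of this phage group can grow normally in plain LB and then sink to about 10-30% of the parent's final OD. Induction around the start of stationary phase is the likely explanation, although I couldn't assume it for just any Stx2a phage.

So I'll log all 24 hours and calculate fractional loss, 1 − final/peak. I'll also measure phage copies per chromosome by qPCR in the exponential starter and final whole culture. Falling OD with a large copy increase would go into my report as probable lysis.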